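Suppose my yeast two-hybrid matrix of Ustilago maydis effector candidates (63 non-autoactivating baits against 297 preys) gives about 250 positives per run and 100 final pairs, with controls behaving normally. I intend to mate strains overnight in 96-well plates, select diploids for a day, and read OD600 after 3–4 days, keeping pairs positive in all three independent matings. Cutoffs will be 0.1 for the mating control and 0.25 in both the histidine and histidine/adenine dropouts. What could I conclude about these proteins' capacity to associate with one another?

The matrix contains 18,711 pairs, so 250 positives represents about 1.3% per run. Even if all were sporadic growth, the expected number recurring in three independent matings would be 18,711 × (0.013)³, or roughly 0.04. Producing 100 by chance would require about 17% of wells to grow in every run. Random growth cannot explain the network.

Repeatable effects of the materials deserve separate thought. Rich mating medium carries histidine and adenine, and HIS3 can leak, but the intervening diploid selection dilutes carryover, and growth is also required under the stringent adenine selection. Residual nutrients or inoculum turbidity sufficient to reach 0.25 would lift wells broadly, including the negative controls, rather than about one in a hundred.

The fusion proteins could also do more than intended. Bait autoactivation is excluded, but a sticky or self-activating prey could recur with many baits. That would be obvious as a nearly filled column, or as growth with empty bait vector, and normal controls give no particular reason to expect it. Any such prey can be set aside individually.

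The reasonable conclusion is that about 100 pairs reproducibly associate in the yeast assay, supporting a substantial capacity for interaction among these effector candidates. This does not establish that each pair meets during maize infection, which would need evidence such as co-immunoprecipitation from infected tissue. Negative pairs remain inconclusive, particularly because normally secreted proteins may lack their disulfides or glycosylation in the yeast nucleus.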